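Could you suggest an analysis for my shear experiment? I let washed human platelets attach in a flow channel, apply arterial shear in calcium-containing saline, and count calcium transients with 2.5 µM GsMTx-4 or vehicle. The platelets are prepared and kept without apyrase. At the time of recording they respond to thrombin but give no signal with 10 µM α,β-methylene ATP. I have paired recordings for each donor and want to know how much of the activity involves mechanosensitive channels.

You can compare GsMTx-4 directly with vehicle. That comparison becomes misleading when platelets have working P2X1 channels, as they do in whole blood or with apyrase, because the peptide also partly inhibits P2X1. Your cells have no apyrase to protect them from released ATP, and they ignore α,β-methylene ATP while still responding to thrombin. Their P2X1 is already desensitised, so adding an antagonist such as NF449 would serve no purpose.

Use one detection threshold for all recordings, and express activity as transients per platelet per minute. Average the cells within each donor and treatment, then calculate 100 × (1 − rate with GsMTx-4/rate with vehicle) for that donor. Plot the pairs and give the mean inhibition with a confidence interval, counting donors as your replicates.

Describe the result as the GsMTx-4-sensitive share of calcium activity under shear, relative to vehicle. Inhibition would be consistent with a role for mechanosensitive channels, although you would need genetic evidence to say that the channel is Piezo1.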